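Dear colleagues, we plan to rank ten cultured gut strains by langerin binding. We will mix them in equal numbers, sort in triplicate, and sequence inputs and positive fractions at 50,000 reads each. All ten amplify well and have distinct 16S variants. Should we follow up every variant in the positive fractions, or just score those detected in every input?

Confusing close relatives is the usual worry with 16S, but your strains are distinguishable. The second option does impose a cutoff before candidates are examined, and cutoffs remove real cases that are faintly represented. Genome comparisons suffer this when shallow sequencing leaves true sequences so scarce that software deletes them as errors. In a natural community, requiring input detection can likewise lose rare binders that emerge only after sorting and deserve testing in culture.

That loss needs a candidate near the detection limit, and you have none. Each strain starts at a tenth of the mixture and should contribute thousands of reads. Take the second option. For each strain, multiply the proportion of langerin-positive events by its positive-fraction abundance, divide by its input abundance, and rank the means.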